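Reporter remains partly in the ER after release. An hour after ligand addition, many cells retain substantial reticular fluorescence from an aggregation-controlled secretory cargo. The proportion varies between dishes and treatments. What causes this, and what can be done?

The likeliest cause is overexpression, since bright cells make aggregates that dissolve slowly and more cargo than the ER can promptly export. Plot retention against starting brightness per cell, then try a ligand titration.

1. If mainly bright cells retain cargo, use less DNA, shorten expression or sort a dim stable population. Variable transfection would also explain the differences between dishes.
2. If clumps persist even in dim cells, too little ligand is probably getting in. Try fresh D/D solubiliser at 0.5, 1 and 2 µM, premixed in warm medium and left on throughout.
3. If clumps dissolve but a smooth reticulum remains, export is slow. Check that the medium is really at 37°C and that confluence is consistent. Misfolding can also trap cargo, in which case a monomeric, ER-tolerant fluorescent protein helps.
4. If the Golgi fills normally but the ER stays visible, you may be seeing newly made or newly matured reporter. Add cycloheximide at 50 to 100 µg/ml with the ligand.

Some ER signal at an hour is common, especially with soluble cargo, so follow a time course for two hours. Compare treatments in brightness-matched cells with a same-day control. A difference that survives this may be real, but a treatment could also slow release itself, so check a second release system and an endogenous cargo needing no trigger before claiming generally slower export. If release stays unreliable, switch to RUSH, which avoids aggregation but depends on biotin uptake and unhooking.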